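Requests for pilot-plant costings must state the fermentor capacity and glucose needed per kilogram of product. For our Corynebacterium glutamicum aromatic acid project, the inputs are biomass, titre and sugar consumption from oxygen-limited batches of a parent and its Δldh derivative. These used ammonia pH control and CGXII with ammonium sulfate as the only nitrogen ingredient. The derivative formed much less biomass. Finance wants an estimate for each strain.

The usual approach projects each strain's batch performance directly, which treats poor growth as a fixed cost of losing lactate production. In urea-free medium, that penalty may be reversible, and the costing could favour the wrong strain.

1. Calculate titre per dry biomass at a common time, alongside absolute titre, to see whether the derivative deserves further runs.
2. Before costing, repeat both strains in replicate with and without 5 g/L filter-sterilised urea. It can return roughly halved Δldh growth to about normal, although evidence is sparse and the mechanism unknown. Keep ammonium sulfate, stirring, airflow and volume constant for comparability, and connect acid for any early pH rise.
3. If growth recovers, run both in fed-batch with urea. Multiplying the screening ratio by parental biomass would probably exaggerate output.
4. Use those fed-batch values, since they represent the intended process. Glucose required equals target mass divided by yield. Working volume equals target mass divided by the product of volumetric productivity and available fermentation hours.
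5. Reassay succinate and acetate, because rescue can increase both and add purification costs.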